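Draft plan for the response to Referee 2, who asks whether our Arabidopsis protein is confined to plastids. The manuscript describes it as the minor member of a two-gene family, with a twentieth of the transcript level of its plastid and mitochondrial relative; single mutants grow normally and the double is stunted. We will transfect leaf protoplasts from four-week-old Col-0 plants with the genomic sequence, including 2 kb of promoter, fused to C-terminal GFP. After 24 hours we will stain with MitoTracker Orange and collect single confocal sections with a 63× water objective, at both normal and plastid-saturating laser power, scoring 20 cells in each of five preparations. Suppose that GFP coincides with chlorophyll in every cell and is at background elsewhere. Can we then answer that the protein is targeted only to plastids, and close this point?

My first worry would be that the construct misreports targeting, but the genomic sequence and native promoter preserve alternative starts and splicing, and a C-terminal tag leaves the transit peptide free. Chlorophyll bleeding into the GFP channel is easily recognised from untransfected neighbours. Single sections miss some mitochondria, but across a hundred cells I would sample plenty. I believe the plastid localisation.

The word "only" asks more, because it assumes that a functionally useful pool elsewhere would be bright enough to see. I have not measured that limit. This gene has a twentieth of its relative's transcript, and a small fraction of its product spread among many mitochondria could sit below background. Saturating the plastids helps, but it also raises autofluorescence and scattered light, and scoring more cells does not lower that floor.

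Do I have a particular reason to suspect such a pool? The genetics gives me one. Plants lacking the dual-targeted relative grow normally, while the double mutant is stunted. If my protein is strictly plastidic, that single mutant has no family member in its mitochondria and does not mind. This is possible, since the stunting could be entirely a plastid defect. But it is equally consistent with a little of my protein reaching mitochondria and covering the loss. The same images would appear in either case.

The most direct comparison uses lines I already have. I can assay purified mitochondria from the relative's single mutant and from the double for the protein, by targeted mass spectrometry, with plastid markers to measure contamination. Signal beyond plastid carryover, absent from the double, would reveal the hidden pool.

I am confident that the images alone cannot close this point, although mitochondrial targeting remains only a possibility. I will run that comparison and tell the referee that the fusion is detected in plastids, and that a minor mitochondrial pool is not excluded by imaging.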